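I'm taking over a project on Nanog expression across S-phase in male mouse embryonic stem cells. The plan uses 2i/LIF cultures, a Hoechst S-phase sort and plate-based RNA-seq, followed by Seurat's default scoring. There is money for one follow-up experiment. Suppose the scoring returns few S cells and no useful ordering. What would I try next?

I'd be weighing a fairly direct measurement against a proxy developed in another system. When a transplanted proxy stays silent, software can report that silence as a different state, and purer input won't cure it.

So tightening the gate could waste my follow-up. Seurat reports silence as G1, and does so for over half of verified S-phase cells of this kind, where zero-centered scores would predict a quarter. The human tumor origin of its genes is probably to blame. What little it calls S is early S, and its G2/M is late S.

Shopping for another system's list is unpromising too, since progression markers overlap little. I'd spend the money on paired DNA and RNA from single cells, including G1 controls, and fit each gene against the fraction of the genome replicated. With the resulting markers, perhaps fifty, I'd reorder the original cells and check that Plk1 rises along the trajectory.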